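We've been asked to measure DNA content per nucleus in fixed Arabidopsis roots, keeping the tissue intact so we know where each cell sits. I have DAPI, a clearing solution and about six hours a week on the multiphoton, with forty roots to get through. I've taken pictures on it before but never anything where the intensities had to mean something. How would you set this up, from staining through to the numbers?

I'd measure summed DAPI intensity per whole nucleus in 3D, relative to 2C nuclei in the same root. The main difficulty is signal loss with depth, which can mimic a ploidy difference. Pilot on three spare roots first.

1. Fix in 4% formaldehyde for an hour, with brief vacuum infiltration, and wash. Treat all roots alike and mix experimental groups across batches.
2. Clear until transparent (typically several days in ClearSee), then stain overnight at about 1 µg/ml DAPI and wash. Check that the stain reaches the stele and survives your clearing solution.
3. Mount in clearing solution with spacers, seal, and use an objective suited to its refractive index.
4. Start near 750 nm, with 0.3 µm pixels, 1 µm steps and 12 or 16 bits. Let the laser warm up, keep the background above zero and leave the brightest chromocentres unsaturated. A repeat stack should lose under about 5%. Fixed DAPI can bleach roughly in step with its signal, so higher power with fewer frames may save time with little extra fading. That is uncertain at this wavelength and in clearing solution, so compare two or three powers at matched counts on fresh pilot fields, and take the fastest that meets the 5% limit.
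5. Lock power, gain and dwell, since signal goes roughly as power squared. Image a uniform fluorescent slide each session to correct uneven illumination and track drift.
6. Budget about 30 minutes per root for a defined region. Ten roots a week means four weeks plus the pilot, so stagger staining to keep the delay constant.
7. Segment in 3D with Cellpose or StarDist, inspect the masks and discard cut or merged nuclei. Sum raw intensities, subtract local background, and record position, depth and cell type.
8. Fit a depth correction using meristem nuclei of the same class, then normalise to each root's 2C peak. Anaphase or telophase halves (2C each) and metaphase plates (4C) anchor the scale.

On a log2 histogram, you should see peaks about one unit apart, with S phase nuclei between them. Treat roots as your replicates. If deep peaks blur together, clear longer or analyse only the nearer half of each root. Flow cytometry of sibling roots loses position but gives a good independent check on the ploidy classes.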